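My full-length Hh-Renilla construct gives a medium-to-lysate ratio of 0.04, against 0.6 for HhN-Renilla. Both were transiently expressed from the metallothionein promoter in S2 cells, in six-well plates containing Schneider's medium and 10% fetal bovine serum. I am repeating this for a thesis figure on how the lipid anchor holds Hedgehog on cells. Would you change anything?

Yes, supplement with cholesterol. S2 cells make none, and serum may not support complete Hh self-cleavage, so your low ratio could partly reflect trapped precursor that has no anchor yet. Give both cultures 1× water-dispersible cholesterol for five days after transfection and throughout induction, keeping unsupplemented wells alongside. Blot lysates for the signalling domain and calculate processed/(processed + precursor). If this fraction and full-length release rise while HhN release does not, cholesterol shortage inflated your gap. The remaining gap still cannot measure anchor strength, because the constructs traffic differently.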